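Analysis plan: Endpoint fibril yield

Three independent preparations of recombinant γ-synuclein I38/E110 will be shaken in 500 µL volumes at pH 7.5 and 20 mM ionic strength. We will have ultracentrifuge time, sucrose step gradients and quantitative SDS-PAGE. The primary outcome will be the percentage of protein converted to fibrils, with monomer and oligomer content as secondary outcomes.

The usual first choice, counting the gradient's bottom fractions as fibrils, would exaggerate yield, because this variant's oligomers also reach 50% sucrose. Our hunch is that either density or their size and shape takes them there. They do stay suspended in buffer after 100,000g for 30 minutes, so that spin will come first.

Each supernatant will pass immediately onto 10–50% sucrose (113,000g, 4 hours) to resolve monomer from oligomers, with electron microscopy screening the deepest layer for fibril fragments. We will report yield as pelleted over total protein, including any other large aggregates.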